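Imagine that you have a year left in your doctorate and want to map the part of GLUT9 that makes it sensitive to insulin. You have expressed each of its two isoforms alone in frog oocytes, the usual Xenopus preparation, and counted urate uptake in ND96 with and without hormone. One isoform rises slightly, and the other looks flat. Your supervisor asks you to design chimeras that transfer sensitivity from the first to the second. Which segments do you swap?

You cannot choose yet, because you have not shown that either isoform is insensitive. When insulin acts through the oocyte's own receptor, just 2 mM potassium can mask a severalfold effect. Your flat isoform may have the larger fold response once potassium is gone.

So repeat the measurement, replacing ND96's KCl with equimolar NaCl after expression. Use that solution for both thirty minutes of insulin, between 50 nM and 1 μM, and an hour of uptake at 25°C, checking linearity. Keep an ND96 arm, with untreated and water-injected controls in each solution, and confirm Akt phosphorylation.

Now subtract background and calculate two things: stimulated divided by basal, and stimulated minus basal. Why both? Potassium removal can raise one isoform's baseline much more than the other's. If the ratios differ but the increments match, your chimeras might simply map what sets the baseline.

If both isoforms respond, consider mutating regions they share. And remember that this artificial solution tells you what a transporter can do, while its response in a kidney remains to be measured.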